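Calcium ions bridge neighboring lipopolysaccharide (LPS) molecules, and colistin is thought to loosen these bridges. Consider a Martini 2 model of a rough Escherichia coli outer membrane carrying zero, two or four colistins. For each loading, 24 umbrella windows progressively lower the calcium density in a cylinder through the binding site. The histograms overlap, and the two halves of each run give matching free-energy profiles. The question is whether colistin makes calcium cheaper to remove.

First establish that every window is still mobile. In Martini 2, removing calcium can freeze the nearby sugars, ions and water, and colistin brings this on at milder depletion. The peptide may then appear to hinder a displacement that it actually helps. Matching halves offer no protection, because a frozen patch hardly changes.

For each window, average the lateral densities of calcium, LPS core and headgroup water separately over the final microsecond. Mobile beads blur, while frozen beads leave sharp spots. Trust water most, since LPS is always slow. Over that interval, calculate each lipid A phosphate's fluctuation, RMSF = √⟨|x − ⟨x⟩|²⟩, and plot the mean against calcium density for each loading. Freezing begins where the maps sharpen and RMSF drops below that of the unbiased, peptide-free membrane.

Compare profiles only where all three loadings remain mobile. If no such range exists, or steepening follows freezing, report the effects as inseparable. The evidence is narrow, and this restriction is only a precaution, so check the direction atomistically with and without colistin.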